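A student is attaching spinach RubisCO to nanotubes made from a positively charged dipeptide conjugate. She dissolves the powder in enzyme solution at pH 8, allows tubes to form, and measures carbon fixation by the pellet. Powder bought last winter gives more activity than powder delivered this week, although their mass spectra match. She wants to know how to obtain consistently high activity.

Free peptide can inhibit RubisCO, while finished tubes bind it almost harmlessly. With total peptide C and assembled fraction f, the enzyme encounters monomer at C(1 − f). Storage can raise f without changing the chemistry, so older powder can perform better. Consistency therefore requires minimizing C(1 − f) before enzyme arrives. Raise f by assembling peptide alone for three days. Remove the remaining monomer by pelleting at about 400,000 g for an hour and replacing the supernatant. Then add RubisCO for 16–20 hours at 4 °C.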